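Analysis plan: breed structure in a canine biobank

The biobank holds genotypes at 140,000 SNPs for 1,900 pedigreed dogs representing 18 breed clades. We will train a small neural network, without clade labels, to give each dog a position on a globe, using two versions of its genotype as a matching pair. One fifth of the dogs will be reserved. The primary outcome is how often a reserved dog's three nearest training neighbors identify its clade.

Allele flipping will be the primary augmentation. Every view will receive a fresh per-marker probability from Uniform(0, 0.99). Selected homozygotes will become heterozygotes, and selected heterozygotes will become either homozygote equally often, with no indicator of the change. Supplementary masking will follow at an independent rate.

We accept these unrealistic genotypes because masking alone is expected to produce about fourfold more clade errors, even at higher masking rates. Since that expectation rests on limited evidence, we will also fit each augmentation separately across seeds, treating one-point differences as unresolved.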